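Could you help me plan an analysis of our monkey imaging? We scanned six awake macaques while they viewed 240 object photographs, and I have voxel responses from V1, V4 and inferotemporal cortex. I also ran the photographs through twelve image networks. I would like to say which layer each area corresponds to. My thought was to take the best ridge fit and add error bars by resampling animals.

A quick ridge analysis could attach narrow error bars to a layer that another reasonable metric would reject. Ridge can suppress features the monkeys lack, while representational similarity analysis (RSA) keeps them. Resampling animals cannot reveal that difference. The evidence comes from human auditory fMRI, so measure its size in your own data.

Start with networks that outpredict a standard visual baseline. Score held-out ridge predictions as r² divided by the product of measured and predicted reliabilities, and take each area's median winning layer per animal.

For RSA, compute 1 − Pearson r between patterns for every pair of photographs. Pick the layer whose dissimilarities best match the area's by Spearman correlation, and score it on reserved photographs.

Average relative depths, (index − 1)/(number of layers − 1), over animals. Above all, compare the between-metric correlation across network-area pairs with each metric's correlation between two trios of monkeys. Disagreeing trios indicate noise. Agreeing trios with disagreeing metrics indicate metric dependence.

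Test area ordering under each metric with paired signed-rank tests across networks, and confirm that permuting weights within layers removes it. Claim only the layers or orderings that both metrics support.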